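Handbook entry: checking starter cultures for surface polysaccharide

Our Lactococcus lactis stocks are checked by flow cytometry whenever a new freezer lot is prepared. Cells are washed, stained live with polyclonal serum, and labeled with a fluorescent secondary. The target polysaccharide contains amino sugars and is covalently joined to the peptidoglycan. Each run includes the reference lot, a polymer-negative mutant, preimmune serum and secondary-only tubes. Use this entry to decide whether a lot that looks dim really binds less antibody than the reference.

Dismissing a dim lot as a washing artifact could let an altered stock into use. Such artifacts are a concern in deep-rough bacteria with a loosely held, amino-bearing capsule, where dilute formalin is applied before washing to retain the polymer. Our target is covalently bound to the wall and will not rinse away in buffer, so evaluate the live-cell data as usual.

1. Inspect the mutant and preimmune tubes. Both should be near background, since otherwise the signal may be nonspecific.
2. Apply the same scatter gate to every sample, because longer chains and clumps give more fluorescence per event.
3. Subtract each secondary-only mean from its stained mean. This removes autofluorescence and background from the secondary antibody.
4. Divide the lot's corrected mean by that of the reference from the same run, so that daily instrument changes do not affect the comparison.
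5. Repeat with independent cultures at matched density, because growth phase can alter the surface. If the ratio stays low, record reduced antibody binding and hold the lot.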